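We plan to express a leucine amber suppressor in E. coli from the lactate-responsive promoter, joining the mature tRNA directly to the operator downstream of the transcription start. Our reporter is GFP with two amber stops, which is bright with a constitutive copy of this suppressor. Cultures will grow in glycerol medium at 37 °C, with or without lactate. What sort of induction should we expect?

The usual fear would be that release factor 1 wins at two stops, but your bright constitutive control shows that enough ribosomes get through. What that control doesn't cover is the extra sequence that the new promoter writes onto the RNA. Wherever a product must be cut to size, changing its flanks gives the processing machinery an unfamiliar substrate, and a working product is no longer assured.

Here the flank is the operator, and the machinery is RNase P. Although it removes natural leaders, you can't count on it here: this 5′ extension abolishes the leucine suppressor's activity. Nobody has established why host processing falls short. Expect fluorescence near background both with and without lactate, which would be easy to misread as a dead promoter.

The operator is needed for repression, so keep it and let the transcript cut it off. Insert a hammerhead ribozyme between operator and tRNA, with its 5′ arm complementary to the first several tRNA bases. Cleavage must fall immediately before nucleotide 1, so allow no spacer or scar. Finish with a processable 3′ trailer and a terminator. This restores activity, whereas adding a native leader has not been tried. Measure fluorescence per optical density for both designs, induced and uninduced, and bear in mind that the rescued switch may be modest if lactate controls only the tRNA.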